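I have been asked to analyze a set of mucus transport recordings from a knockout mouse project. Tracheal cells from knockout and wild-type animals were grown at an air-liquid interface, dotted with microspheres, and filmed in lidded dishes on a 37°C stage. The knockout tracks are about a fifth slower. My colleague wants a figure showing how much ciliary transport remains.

A gap of one fifth would worry me in live, anesthetized mice, because exhalation can make total ciliary failure look that small. Reports on that vary, so I would test it by depositing tracer in warm, freshly euthanized animals.

These are cultures under lids, though, with no airflow to push the mucus along. The ordinary analysis applies. I will average the speeds within each independent culture, calculate 100 × knockout speed/wild-type speed, and plot it with a confidence interval. The figure can say that these cultures retain about 80% of normal transport.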